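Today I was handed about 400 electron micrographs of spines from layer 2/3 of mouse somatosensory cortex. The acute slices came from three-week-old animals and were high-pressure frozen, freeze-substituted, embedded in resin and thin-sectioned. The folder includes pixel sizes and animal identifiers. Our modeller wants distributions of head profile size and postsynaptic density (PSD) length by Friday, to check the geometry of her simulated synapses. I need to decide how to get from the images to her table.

The usual approach is to trace the profiles and report the dimensions as measured, and its weakness is that any shrinkage during preparation passes straight into the model. That matters when slices are immersed in aldehydes and conventionally dehydrated. Heads can then lose nearly half their volume while PSDs keep their size, so each structure needs its own calibration against frozen tissue. For such material I would start from ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs, and test those factors locally, since findings vary between labs.

These slices, though, were high-pressure frozen and freeze-substituted. They are already the preparation I would calibrate against, and multiplying would only make the heads too large. I can measure them as usual.

1. I will confirm the pixel size for each imaging session and sample profiles at random, so that I do not favour large, conspicuous spines.
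2. I will accept a profile as a head if it has a PSD, faces a vesicle-filled bouton and contains no mitochondria. I will exclude regions with visible ice damage.
3. I will trace each head to get its cross-sectional area A, and calculate the equivalent profile diameter as 2√(A/π).
4. I will measure each PSD along its curve, because a straight line between its ends would underestimate the length.
5. I will plot the distributions by animal and revisit any odd tracings.
6. I will send the values unscaled, with the preparation stated.

My covering note will explain that these are two-dimensional profiles, so she should compare them with sections through her simulated spines. It will also say that slicing can cause swelling, which makes even frozen slices an approximation of living brain. The measured numbers can go into the table as they are.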